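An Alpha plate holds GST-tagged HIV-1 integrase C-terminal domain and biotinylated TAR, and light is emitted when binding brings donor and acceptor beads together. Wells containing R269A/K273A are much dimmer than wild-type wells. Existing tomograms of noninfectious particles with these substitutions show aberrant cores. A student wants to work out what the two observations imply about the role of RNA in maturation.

Most people would check folding, catalysis and LEDGF binding, then blame RNA. But each well reports only on the partner supplied, and these residues also bind INI1/SMARCB1. Below saturation, signal is approximately background plus a term proportional to complex, so retained binding is F = (mutant − background)/(wild type − background). Measure F for TAR and for INI1 183–304 in parallel. Singling out RNA requires low F(TAR) with F(INI1) near one. R269A/K273A, like K264A/K266A, lowers both similarly. Either loss could therefore explain the tomograms, which implicate only the shared surface.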